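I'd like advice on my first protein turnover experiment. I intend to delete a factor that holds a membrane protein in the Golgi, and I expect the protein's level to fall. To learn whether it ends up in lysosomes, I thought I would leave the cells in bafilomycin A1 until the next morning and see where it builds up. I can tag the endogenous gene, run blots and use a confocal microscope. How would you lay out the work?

Build the work around cells that never see bafilomycin. After a long treatment, a poorly retained protein can turn up in the Golgi, so its position need not show where it is normally destroyed. Nobody knows how general this is, since it comes from GNPTαβ staining, never quantified, in one line lacking LYSET. Simply shortening the treatment is no guarantee, as even an hour can move a cycling Golgi protein.

First, put the tag on the C terminus and blot untreated mutant and wild-type cells. Expose for a long time and look for small tagged bands that are stronger in the mutant. They are likely to be breakdown products, but a whole-cell lysate cannot say which compartment made them.

Second, examine the lysosomes themselves. Feed both lines dextran-coated magnetite for 24 hours, chase for another 24, break the cells gently and collect the lysosomes on a magnet. Blot for any precursor, the mature protein and fragments.

Third, run a parallel set with E64d, leupeptin and pepstatin A for 24 hours, and use it for both isolation and microscopy. This matters because working lysosomes can destroy the evidence, so a faint untreated fraction does not rule out arrival. Keep using untreated samples to hunt for fragments.

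Fourth, stain untreated, protease-inhibited and bafilomycin-treated mutants with Golgi and lysosomal markers. This also shows whether bafilomycin misleads in your system. Include wild-type cells and cells lacking your protein, because antibody background can sit near the Golgi.

If both treatments light up lysosomes, delivery is supported. If the protease inhibitors do while bafilomycin gives Golgi signal, go with the protease inhibitors. If neither does, turn to the lysosome blots. Call it delivery when the mutant has more protein or fragments than wild type in either arm, and otherwise treat the question as still open.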